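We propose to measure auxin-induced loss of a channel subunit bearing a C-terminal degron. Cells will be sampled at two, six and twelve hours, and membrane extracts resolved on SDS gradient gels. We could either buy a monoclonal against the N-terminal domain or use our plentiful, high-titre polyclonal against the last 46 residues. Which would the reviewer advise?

One option reads the molecule at the very place you intend to change. A probe can stop responding to a changed target, which then seems to have gone. Photochemists can miss a whole excited state, possibly because their pulse cannot ionise it, and yet see it by light absorption. Your fusion could be equally invisible to the polyclonal, making a useless degron look completely effective by two hours.

Buy the monoclonal. Although the evidence is sparse, a serum against a whole short tail can fail outright on a denatured terminal fusion, probably because the free carboxyl end is gone. Add parental and auxin-free tagged samples, and try both antibodies on replicate blots. Interpret the time course only with one that shows the auxin-free fusion at the subunit's mass plus the degron's.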